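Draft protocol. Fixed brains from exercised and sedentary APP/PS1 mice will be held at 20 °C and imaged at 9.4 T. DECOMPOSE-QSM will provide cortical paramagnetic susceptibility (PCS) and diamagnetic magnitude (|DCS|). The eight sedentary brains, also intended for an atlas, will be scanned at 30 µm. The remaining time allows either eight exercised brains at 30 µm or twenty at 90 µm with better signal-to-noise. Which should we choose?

Comments. Paramagnetism varies with temperature, but holding every sample at 20 °C takes care of that.

The second option buys precision by enlarging the measuring element in one arm only. Where that element outgrows the objects within it, a fitted separation of their contributions can shift systematically, however clean the signal.

Most plaques measure less than 70 µm, so they would be unresolved in the exercised brains. Exercise could then seem to remove amyloid and add iron, and the extra animals would only make the error more convincing.

The direction is a particular fact about this tissue and method. Mean PCS is higher at 90 µm than at 30 µm, while |DCS| is lower, so even their ratio is not protected. The likely reason is that small diamagnetic plaques are diluted and their fields sampled too sparsely. Take the first option:

1. Scan eight brains per group at 30 µm.
2. Denoise the complex data and retain echoes from about 3 to 15 ms.
3. Reconstruct both groups identically, excluding vessels and artifacts from the cortical means.
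4. If 90 µm brains are added later, crop the fine scans' k-space to match and repeat the entire reconstruction before comparing them.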